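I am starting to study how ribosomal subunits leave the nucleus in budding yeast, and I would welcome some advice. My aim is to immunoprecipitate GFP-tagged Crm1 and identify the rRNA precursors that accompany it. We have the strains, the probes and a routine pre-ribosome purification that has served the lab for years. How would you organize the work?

Build the experiment around a buffer suited to exportins. Routine Tris/acetate/magnesium/Triton mixtures preserve assembly factor binding, yet can reduce every Crm1-associated precursor to background.

Make 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, with protease inhibitors. Keep NP-40 Alternative at 0.2% during binding and washing. Changing only the detergent may not suffice, and GTP-locked Ran is not required.

Prepare a low-salt HEPES/magnesium extract from cells chilled with cycloheximide. Add 500 µl phosphate buffer containing RNase inhibitor to 15 A260 units in 250 µl. Capture on 25 µl anti-GFP beads for two hours at 4°C. After four washes, check the bait on one fifth and isolate RNA from the remainder.

Look for 35S, 27S, 20S and 25S above an untagged control. If the established pre-40S and pre-60S cargoes are absent, other absences tell you nothing. This advice rests on limited observations, so divide your first extract between the two buffers. Keep magnesium for any work requiring intact particles.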